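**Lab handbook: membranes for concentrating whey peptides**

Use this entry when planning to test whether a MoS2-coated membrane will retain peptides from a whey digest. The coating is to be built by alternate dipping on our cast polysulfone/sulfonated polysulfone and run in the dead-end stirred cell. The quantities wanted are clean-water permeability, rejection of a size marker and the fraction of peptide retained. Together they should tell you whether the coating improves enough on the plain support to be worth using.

Do not move a freshly coated membrane directly into storage water. Although this seems gentlest, a never-dried coating on our support can partly peel off and drift away. Step 4 is the one that matters most.

1. Prepare separate baths of MoS2 and PrGO, which is reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). Make each 0.5 g/L at about pH 7 and sonicate beforehand. Compared with the free polymer, PrGO gives less swelling, a lower molecular weight cutoff and a smaller loss of flow on drying.

2. Soak the support in PrGO for 15 minutes and rinse with water, then do the same with MoS2. The polycation goes first because the support is negatively charged.

3. Continue to nine bilayers. Piling on more is unwise, as delamination sets in past about twelve.

4. Dry for 10 minutes at 60 °C. This largely prevents visible peeling and costs about 20% of the undried permeability. Do not let the support dehydrate completely, as a precaution against collapsing its pores. Bench drying is an untested substitute, and would fail if heat is what anchors the film.

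5. Dry a piece of bare support in the same way. It too loses permeability, so an undried control would exaggerate the coating's resistance.

6. Immerse the membrane and inspect the water for thin floating film. Expect little or none. If peeling persists, compare matched dried and undried coupons, and revisit support charge and layer count if the dried ones also shed.

7. Precompress at 60 psi, then measure water permeability at 40 psi for both membrane and control.

8. Measure rejection of 300 mg/L polyethylene glycol of 3350 Da, because good flow does not show that the coating is whole. Then run the whey digest through the dried PrGO membrane and its control, and compare the peptide each retains.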